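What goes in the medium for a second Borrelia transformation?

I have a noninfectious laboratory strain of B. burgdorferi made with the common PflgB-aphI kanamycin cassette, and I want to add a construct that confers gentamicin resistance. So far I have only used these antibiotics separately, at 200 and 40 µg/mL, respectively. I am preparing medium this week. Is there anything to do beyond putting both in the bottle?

Yes, raise the gentamicin to 80 µg/mL or more and leave kanamycin at 200. Your existing cassette can roughly quadruple the gentamicin needed to stop growth, normally about 20 µg/mL, so 40 may let untransformed cells through.

The evidence covers just one background in liquid culture, so test yours first. Grow your kanamycin-resistant parent in duplicate twofold gentamicin dilutions beside unmarked and gentamicin-resistant controls. Find the lowest dose at which its wells stay red without motile cells. Select at or above that level, staying well under what inhibits the resistant control.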